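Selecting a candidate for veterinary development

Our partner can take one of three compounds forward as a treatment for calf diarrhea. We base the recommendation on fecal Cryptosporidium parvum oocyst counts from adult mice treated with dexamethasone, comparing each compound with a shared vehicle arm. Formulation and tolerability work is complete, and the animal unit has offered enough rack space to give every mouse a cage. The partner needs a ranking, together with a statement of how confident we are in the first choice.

1. Put four mice in each cage, in every arm, and keep those groups throughout. Nearly all grouped mice should shed, whereas little more than half may do so alone, at several to dozens of times lower output. Against such weak infection, a mediocre compound and an excellent one can both give blank slides. Do not substitute pairs, which may behave differently.

2. Run a vehicle pilot in that housing. The evidence comes from one laboratory and does not extend to neonates, genetically immunodeficient mice or much larger inocula than 10,000–20,000 oocysts. Provisionally assume 90–95% shedding. If mice must live alone, assume 55–60%, and also test power at 40% with much lower counts.

3. Size the experiment for the smallest difference between compounds that would change our choice. Multiply the number of independent mice by 1 + (m − 1)ρ, with m = 4 and several plausible within-cage correlations ρ. At ρ = 0.2, the factor is 1.6. Use the spare racks for additional full cages.

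4. Draw treatments at random for entire cages, within a single delivery or in delivery blocks. Otherwise, differences in gut microbiota could pass for differences between compounds.

5. Identify every mouse and take its pellets on each sampling day, directly or after about ten minutes in a clean beaker. One animal cannot represent its cage, where infections may range from undetectable to fatal.

6. Calculate log(mean + 1) from each mouse's serial counts, zeros included. Compare arms using cage means or a random cage effect, so that confidence in the winner is not overstated.

7. Inspect the vehicle arm before ranking anything. Confirm a selection of positive and negative slides by quantitative PCR or flow cytometry. If control shedding missed its planned frequency or intensity, report the ranking as unresolved.

8. Send the partner confidence intervals and the housing record, including deaths and separations, because altered group sizes may have affected shedding.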